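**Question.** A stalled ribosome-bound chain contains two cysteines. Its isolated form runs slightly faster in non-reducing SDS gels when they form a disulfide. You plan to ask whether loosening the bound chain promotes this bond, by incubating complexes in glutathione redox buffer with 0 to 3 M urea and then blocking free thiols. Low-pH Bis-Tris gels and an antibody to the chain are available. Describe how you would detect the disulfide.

**Model answer.** The proposed signal is a small change in mobility, and it is to be compared across pretreatments. Such a signal is specific only if the pretreatment cannot move the band by another route. SDS does not ensure this, and a calibration made with a free protein need not hold when that protein is linked to another molecule.

On a low-pH gel the chain remains linked to tRNA. Peptidyl-tRNA can migrate faster after incubation at intermediate urea concentrations, which is the same direction as the disulfide shift. A lower band could therefore suggest that loosening promotes oxidation even if no bond had formed. This behaviour cannot be deduced from first principles. Its mechanism is unknown and the evidence is limited to one protein, although its dependence on tRNA makes it likely to apply here.

Since removing the tRNA restores uniform migration, the assay should be read on the free chain. After incubation and thiol blocking, digest a portion of each sample with RNase A. Divide the digest, reduce one half with DTT, and run the halves well apart, with oxidised and reduced isolated chain as standards. The reduced samples should be level. If they are not, investigate incomplete digestion, proteolysis or gel distortion. Assign a disulfide only to a faster band that survives RNase and disappears on reduction, and plot its share of the total against urea.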